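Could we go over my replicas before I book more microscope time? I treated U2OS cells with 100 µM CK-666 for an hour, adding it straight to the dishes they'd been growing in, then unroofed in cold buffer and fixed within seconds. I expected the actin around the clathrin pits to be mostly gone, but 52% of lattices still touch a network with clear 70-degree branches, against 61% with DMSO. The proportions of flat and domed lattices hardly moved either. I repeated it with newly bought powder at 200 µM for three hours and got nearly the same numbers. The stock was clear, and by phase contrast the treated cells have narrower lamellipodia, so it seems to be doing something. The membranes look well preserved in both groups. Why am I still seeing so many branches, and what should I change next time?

The likeliest cause is serum, assuming your growth medium contains it. In 2 to 10% serum, plenty of branched actin survives CK-666, perhaps because serum inactivates the drug or stimulates Arp2/3. Narrower lamellipodia don't establish inhibition at pits. Fresh powder, a higher dose and longer treatment changed little, so change the medium next.

- Move attached cells to DMEM with 0.1% FBS for about 18 hours. Then give 200 µM CK-666 for four hours in L-15 with 0.1% FBS, at 37 °C without added CO₂.
- Compare with identically starved DMSO controls, since low serum alone makes flat lattices somewhat larger and more frequent. Keep a 10% FBS group too.
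- Branches can regrow within 30 seconds in warm, drug-free medium. Your cold, rapid unroofing makes this less likely, but keep CK-666 in every solution until fixation.

Before booking anything, rescore your existing images blind, since "touches a network" scores a small remnant the same as a dense patch. Measure branches and network area per lattice, separating flat from domed and averaging by cell.

Screen the new conditions by fluorescence first, staining unroofed cells for clathrin, F-actin and ARPC2, and make replicas when the signal at pits falls. If it never does, try ARPC2 siRNA for 72 hours and confirm by blot.

In the replicas, check that most treated lattices lack branched networks while controls retain them. Unbranched filaments will persist. Then expect more and larger flat lattices and fewer curved ones. While branches remain common, unchanged shapes are inconclusive.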